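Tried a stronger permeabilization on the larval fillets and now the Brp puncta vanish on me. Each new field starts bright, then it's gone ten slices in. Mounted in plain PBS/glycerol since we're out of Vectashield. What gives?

That's photobleaching from the missing antifade. If every new field starts bright, the staining survived your permeabilization, and the dye is burning out as you scan. Each slice exposes the whole thickness of the NMJ, so small Brp puncta go quickly.

1. Remount in antifade. Borrow some ProLong or SlowFade, or make 90% glycerol with 0.5% n-propyl gallate in 20 mM Tris, pH 8. The gallate dissolves slowly, so warm it or add it from a 20% stock in DMSO. Float the coverslip off in PBS, rinse the fillets, and give them about 30 minutes in the glycerol medium before mounting. ProLong needs about a day to cure. Unimaged NMJs should be fine.
2. Cut the light dose. Find NMJs in the HRP channel if you have one, lower the laser, raise the gain, and use little or no averaging. Keep the stack tight around the boutons and avoid zooming beyond the resolution you need.
3. Check the dye if it still fades. FITC bleaches particularly fast, so use Alexa Fluor 488 or 568 next time.

To confirm, scan a single plane in a fresh field 10 to 20 times and watch it dim, or return to the first slice after a stack. If that slice is still bright, you're losing signal with depth instead. In that case, mount the fillets flat with the muscles facing the coverslip, and use 80 to 90% glycerol to reduce the refractive mismatch with an oil objective.

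Leave the faded stacks out of any puncta counts or intensity measurements, and put all the genotypes you're comparing in the same medium.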